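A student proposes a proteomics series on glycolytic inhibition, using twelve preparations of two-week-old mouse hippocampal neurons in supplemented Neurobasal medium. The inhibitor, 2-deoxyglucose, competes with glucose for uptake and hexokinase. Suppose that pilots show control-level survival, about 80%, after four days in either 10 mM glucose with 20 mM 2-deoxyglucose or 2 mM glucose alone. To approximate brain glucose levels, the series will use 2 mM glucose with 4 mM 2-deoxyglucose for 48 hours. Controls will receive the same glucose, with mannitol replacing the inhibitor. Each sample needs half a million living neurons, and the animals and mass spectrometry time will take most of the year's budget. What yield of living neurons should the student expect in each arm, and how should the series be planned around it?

It is tempting to say 80% in both arms, since the neurons tolerate low glucose, they tolerate a twofold excess of inhibitor, and the exposure is shorter. For the controls I accept that. They essentially repeat a pilot, and 4 mM mannitol is osmotically trivial.

But why did the inhibitor pilot survive? Perhaps these neurons can do without glycolysis, living on the pyruvate and amino acids that I know this medium contains. Or perhaps 10 mM glucose still let enough through to sustain them. Both give 80% survival, and the low-glucose pilot cannot separate them, because nothing there obstructed the use of glucose.

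Does keeping the ratio rescue the prediction? It would if the competing steps stayed saturated and the concentrations stayed fixed. From memory, neuronal glucose transport half-saturates at a millimolar or two. Assuming similar affinities for both sugars, the fivefold dilution cuts initial uptake by only about a fifth. That alone isn't alarming, though we don't know how much margin the pilot had.

The reservoir worries me more. Cells keep consuming glucose, whereas deoxyglucose uptake should be more limited because its phosphate accumulates. Losing 1.5 mM glucose would move the pilot's ratio from two to about 2.4, but the proposed ratio from two to as much as eight. Inhibition would slow that drift, and its size depends on medium volume and cell density. Still, the treated neurons could end up short of glucose while spending ATP on the analogue, which also disturbs glycosylation. Neither pilot tested that state.

So I would expect about 80% in controls, meaning roughly 625,000 starting neurons per sample before harvest losses. My bet for the treated arm is lower, with a real risk of losing most of the cells, and these pilots cannot supply a number. Simply plating extra could give us a proteome of dying cells and selected survivors.

Let's hold the twelve preparations and first run one at the exact density and volume, counting living neurons at 48 hours with mannitol or 1, 2 and 4 mM inhibitor in 2 mM glucose. We then size the series on the highest dose that preserves control-level survival.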